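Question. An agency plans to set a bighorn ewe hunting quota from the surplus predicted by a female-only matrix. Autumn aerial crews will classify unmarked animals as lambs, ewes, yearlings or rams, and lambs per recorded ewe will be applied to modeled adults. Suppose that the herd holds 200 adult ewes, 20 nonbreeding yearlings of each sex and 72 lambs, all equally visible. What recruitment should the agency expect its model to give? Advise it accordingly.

Model answer. The method treats a quick visual classification as though it were a true age class. Whenever individuals that contribute nothing to a numerator stray into its denominator, the rate falls, and applying it to the real contributors underestimates their output.

Here the likely strays are yearlings, since both sexes resemble ewes. With perfect classification, the ratio is 72/200, and the model returns 36 female lambs. If all 40 yearlings are called ewes, it is 72/240, and the model returns 30. The answer lies in that range and is probably below 36, as implausibly low yearling counts in such surveys suggest that mistakes are common despite the separate category. The fraction mistaken is unknown and varies between surveys. The agency therefore risks understating the surplus and issuing too few permits.

It should define R as lambs divided by ewes plus all yearlings, which gives 0.30 however the crews split those 240 animals. It should then calculate female lambs as 0.5 × R × (A + 2Y), where A and Y are adult and yearling females at that census. Including the yearling females once gives only 33. Although they do not breed, they must be included a second time to represent the equally numerous males in the denominator. The quota should rest on 0.5 × 0.30 × (200 + 40), or 36 female lambs.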